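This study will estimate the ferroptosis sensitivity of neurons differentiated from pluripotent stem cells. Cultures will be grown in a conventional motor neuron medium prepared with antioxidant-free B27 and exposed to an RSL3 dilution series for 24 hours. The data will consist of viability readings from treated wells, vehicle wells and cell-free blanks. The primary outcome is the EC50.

The primary estimate will come from wells whose medium and drug dilutions lack β-mercaptoethanol, because this routine additive can conceal death from direct GPX4 inhibition even when B27 contains no antioxidants. Since reports of protection are mixed, matched wells will retain it as a check. Both arms will undergo complete medium replacement, and vehicle health will be verified. Blank-subtracted readings will be normalized to vehicle within each medium. Protection will equal the EC50 with the additive divided by that without, reported as a lower bound if supplemented cultures never fall to half viability.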